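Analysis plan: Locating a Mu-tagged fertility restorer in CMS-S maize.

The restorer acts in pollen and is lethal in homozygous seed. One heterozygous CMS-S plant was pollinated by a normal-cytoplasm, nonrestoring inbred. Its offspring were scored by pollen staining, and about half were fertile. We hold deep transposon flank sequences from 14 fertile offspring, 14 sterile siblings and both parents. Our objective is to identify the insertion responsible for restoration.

Rationale. Requiring an insertion in every fertile plant is risky when a restorer has been transmitted through CMS-S pollen. Only restored grains function, so such crosses select new restorers at many loci and can yield fertile noncarriers. Those pedigrees call for keeping insertions found in most plants and testing the exceptions.

Here the restorer came through the ear. Eggs function with or without it, and the normal-cytoplasm father's pollen needed no restoration. Nothing in this cross enriches for new restorers, so we will require ordinary complete cosegregation.

1. We will check sample identity and library coverage, then call insertion sites. Calls with inadequate coverage will be treated as missing and resolved by PCR.

2. We will list insertions present in the mother and absent from the father.

3. We will retain those present in all 14 fertile offspring and absent from all 14 sterile siblings. An unlinked heterozygous insertion has a probability of 0.5^14, about one in 16,000, of meeting even the first condition. Survivors should therefore be causal or linked to the cause.

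4. We will verify each survivor by PCR across its transposon junction and identify the gene it affects. If none survives, we will recheck pollen scores and consider an untagged mutation or an insertion that the assay misses.

5. To separate linked survivors, we will pollinate carriers with the same inbred, genotype a larger family, and examine the recombinants. The causal insertion should track with roughly 50% starch-filled pollen. Physically distant insertions may still recombine infrequently, so we will sow generously.

6. We will obtain independent alleles of the leading gene and test whether they restore pollen and fail to complement the seed defect. Crosses between CMS-S plants heterozygous for allelic mutations should give about half defective kernels. A 5′ untranslated region insertion without a phenotype will be considered inconclusive, since it may leave the gene functional.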